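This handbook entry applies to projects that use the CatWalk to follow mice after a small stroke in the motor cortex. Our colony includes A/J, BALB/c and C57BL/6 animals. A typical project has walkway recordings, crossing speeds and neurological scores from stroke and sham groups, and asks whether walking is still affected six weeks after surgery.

Healthy mouse strains walk differently, and uninjured A/J mice can already show abnormal print positions and a regularity index near 50%. A mild lesion may barely move these measures.

1. Pilot stroke and sham mice of each strain at six weeks. Demote measures on which they look alike, since these may hide deficits.
2. For A/J, try girdle support (only both forepaws or only both hindpaws down), then four-paw support. Weight can shift even when step order is already irregular. This ranking rests on limited spinal contusion evidence, so confirm it for stroke in your pilot.
3. Calculate support as 100 × time on that combination / total time analyzed, so that runs of different durations are comparable.
4. Allow about 16 × (SD/difference)² mice per group for 80% power at α = 0.05.
5. Average at least three uninterrupted crossings with plantar stepping. Compare with concurrent same-strain shams using two-sided tests, since support may shift either way.
6. Adjust for speed, because slowness increases multi-paw support.
7. Check neurological scores, because a persistent deficit with unchanged gait suggests an insensitive readout.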